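A stress reporter in fly larvae is meant to map which cells respond when tissue is killed genetically. I read that after prolonged killing and a recovery period, mainly survivors show it, probably because dying depletes the reporter.

Fluorescent viruses are likewise meant to reveal infected cells. But cultured cells that fuse and die can go dark while still attached, so the most advanced infections score as uninfected. Both methods lose sight of the worst casualties.

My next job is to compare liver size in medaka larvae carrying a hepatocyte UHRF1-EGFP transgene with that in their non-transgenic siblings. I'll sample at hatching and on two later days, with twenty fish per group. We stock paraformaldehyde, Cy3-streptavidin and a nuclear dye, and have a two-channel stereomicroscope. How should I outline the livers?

Streptavidin is tempting, but it detects something the stressed organ must maintain, and ailing cells often stop maintaining things. Biotin would be my reporter, UHRF1 my injury, and false shrinkage my error. In zebrafish, UHRF1 livers lose this staining between days 5 and 7, while siblings retain it. For medaka that's only a suspicion.

So I won't assume that a shared stain gives comparable areas. I'll image both channels at every age, looking for green liver without Cy3. At an age when transgenics show both, I'll trace each independently. If the areas match and sibling livers stain fully, I'll use EGFP for transgenics and streptavidin for siblings. Otherwise I'll cut sections.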